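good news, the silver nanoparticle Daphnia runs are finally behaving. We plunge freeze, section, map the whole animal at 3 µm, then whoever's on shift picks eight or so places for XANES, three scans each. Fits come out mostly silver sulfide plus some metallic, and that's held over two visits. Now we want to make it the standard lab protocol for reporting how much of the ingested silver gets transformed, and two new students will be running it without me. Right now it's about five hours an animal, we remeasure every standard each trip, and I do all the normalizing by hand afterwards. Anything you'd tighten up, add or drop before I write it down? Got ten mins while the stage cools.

The main thing I'd change is basing the percentage on spots picked by whoever's on shift. People favor bright ones, so eight points can reproduce nicely without representing the animal's silver. Adding a few clean "background" points won't settle it, since those may still be fairly silver-rich and match the hotspots while dilute silver is in another form.

Base the overall percentage on bulk XANES of frozen animals, with three independent pools. If that number is all you need, map just a few animals. Have a script divide each map into gut and other tissue, then into three intensity bands, and draw random positions from each. Start with about 18 points and weight each group's mean by its share of the total silver signal. Validate that against bulk, where a mismatch suggests a missed pool or a preparation artifact.

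To save time, use one scan per point where the signal allows, provided your existing first and third scans agree. At faint points, count longer or sum spectra, and tell the students never to swap them for brighter ones. Keep one repeat per animal as a damage check. Replace the full standards run with a reference library, measuring silver foil and silver sulfide each trip and the rest when the setup changes. Batch the normalization in Larch or Athena with fixed ranges, checked against your hand results.

Add the starting particles and an animal-free exposure medium control, since sulfidation can precede ingestion. Fix the rinsing, depuration and time to freezing, and report the result as a fraction of retained silver, because some has been excreted. Before handing over, have both students independently process one old dataset.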